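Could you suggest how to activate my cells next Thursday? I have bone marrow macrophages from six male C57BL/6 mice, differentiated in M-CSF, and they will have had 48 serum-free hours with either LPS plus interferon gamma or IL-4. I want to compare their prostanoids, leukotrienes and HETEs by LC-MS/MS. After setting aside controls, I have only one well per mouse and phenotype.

Spend that well on sterile-filtered Staphylococcus aureus-conditioned medium. The customary A23187 pulse (2.5 µM, 15 minutes) can leave these macrophages looking unproductive, whereas conditioned medium generally draws out much more from the COX and 5-, 12- and 15-LOX pathways.

Move the cells into 1.5 mL PBS with 1 mM calcium chloride, add 15 µL of a ready-made batch, and collect after 3 hours at 37 °C. Give controls 1% uninoculated broth. Not every lab sees this benefit, so confirm on a few leftover cells that each product class increases and the cells survive.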